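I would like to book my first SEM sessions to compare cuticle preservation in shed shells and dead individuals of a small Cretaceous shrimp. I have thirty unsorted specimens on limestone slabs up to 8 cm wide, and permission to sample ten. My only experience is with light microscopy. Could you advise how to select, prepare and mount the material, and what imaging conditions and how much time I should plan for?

Sort all thirty under the stereomicroscope first, independently of cuticle quality, because thin shrimp shells can be shed with their lamination intact. Muscle or gut contents indicate a carcass, while an empty, articulated shell with a displaced or missing carapace suggests a moult. Emptiness counts only if muscle is routinely preserved in those beds. Choose five convincing examples of each, ideally unvarnished, similar in size and from the same bed, and photograph them before sampling.

Take 2 to 3 mm chips from the same body region, such as the side of the abdomen. Mount one with a fresh fracture upwards and another showing the outer surface. Dry overnight, ground with carbon paint and coat with about 10 nm of gold-palladium, or carbon for elemental analysis (EDS). Keep spare chips untreated.

Start with secondary electrons at 5 kV and a 10 mm working distance, taking matched images at 500, 2,000 and 10,000 times. Use 15 kV for backscatter and EDS. Use polished resin sections if fractures are unreadable, and for measuring thickness, since breaks are uneven and layers separate. Unsampled slabs can be examined uncoated at low vacuum, around 50 Pa, if they fit the chamber.

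Allow two preparation days, a three-hour assisted pilot on one specimen of each kind, then two half-day sessions. Sample the other eight only after the pilot. Record thickness, layering and mineralogy, bearing in mind that correctly sorted groups may look alike.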